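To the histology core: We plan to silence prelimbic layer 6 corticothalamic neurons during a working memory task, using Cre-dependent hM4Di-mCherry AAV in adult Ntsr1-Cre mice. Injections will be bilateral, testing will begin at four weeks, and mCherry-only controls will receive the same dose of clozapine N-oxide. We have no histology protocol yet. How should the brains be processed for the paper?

Reviewers usually ask about the drug's own effects on behavior, but your equally dosed controls cover that.

We would spend more effort on the identity of the silenced cells, which at present comes from the line's record in other cortical areas. Genetic selectivity can change from region to region, and a manipulation acts on whatever population happens to express it. You could therefore suppress output to the nucleus accumbens and credit the behavioral change to the thalamus.

In medial prefrontal cortex, Ntsr1-Cre can label relatively few layer 5a neurons with dense accumbens axons and none in layer 6 (GN220), or mostly layer 6 corticothalamic neurons (a line listed as GN209). Labs differ, and whether the founder line is responsible hasn't been tested.

Please confirm your line, and send us a few injected brains before training begins. We will immunostain mCherry, since native fluorescence misses fine axons, and count the labeled cells. We'll assign layers with calbindin, Ctip2 and FoxP2, taking the gap between the first two bands as layer 5a and the FoxP2 band as layer 6. We'll then image both accumbens and mediodorsal thalamus. Start the behavioral cohort only if the cells lie mainly in layer 6 and their axons fill the thalamic target.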